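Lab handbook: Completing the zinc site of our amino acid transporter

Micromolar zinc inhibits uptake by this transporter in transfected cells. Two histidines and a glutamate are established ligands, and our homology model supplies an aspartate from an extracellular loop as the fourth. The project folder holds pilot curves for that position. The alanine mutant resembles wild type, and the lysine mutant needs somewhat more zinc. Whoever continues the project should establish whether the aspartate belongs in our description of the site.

A substitution can change zinc inhibition at a position that never touches zinc. Lysine can act at a distance and cysteine can create a new contact, so modest effects from either cannot overrule an unchanged alanine curve.

1. Locate every candidate in models of each conformation, noting its domain and access to water. A modelled loop can put the wrong residue beside the metal.

2. Where alanine is silent, complete the series. Lysine probes repulsion, although it may swing into solvent. Cysteine coordinates with stricter geometry, and glutamate probes length. Histidine is bulky and may block surface expression. Interpret only mutants with adequate surface expression and uptake.

3. Titrate from submicromolar to millimolar zinc beside wild type and a mutant missing an essential ligand. The latter reveals background low-affinity inhibition.

4. Compare a one-component fit with

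   v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2).

   Here v/v0 is uptake relative to zinc-free uptake, K1 and K2 are the high- and low-affinity IC50 values, and f is the high-affinity fraction. Record K1 and f, because inhibition can deepen while potency falls. Compare single-component curves with the background control to distinguish a lost site from complete inhibition through it. Neither IC50 is a binding constant.

5. If alanine stays silent, reopen the model. This step matters most, since the real ligand may be untested. Mutate other candidates and seek a zinc-bound structure. Start any simulations without imposed zinc bonds, because enforced geometry cannot validate itself. Even a stable pose does not prove coordination.

6. Report the side chain as unnecessary for inhibition and its contact as doubtful. Stop short of excluding it, since some sites survive losing a ligand. An entirely silent series strengthens the case for removal.

Results differ between labs, and buried or catalytic sites may behave differently. Check our case by comparing each candidate's mutants with its distance to zinc in available structures.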